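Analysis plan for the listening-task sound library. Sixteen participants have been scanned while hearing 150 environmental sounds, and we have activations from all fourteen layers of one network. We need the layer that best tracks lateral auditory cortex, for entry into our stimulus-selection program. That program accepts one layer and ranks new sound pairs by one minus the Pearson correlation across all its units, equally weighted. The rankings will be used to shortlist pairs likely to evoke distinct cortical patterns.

We will select the layer by representational similarity analysis alone. A second metric is needed when a best layer is interpreted as a region's place in a processing hierarchy. Regression can reweight away features that unweighted distances retain, so the two can reliably favor different layers. In this project, the program uses unweighted correlation distances, and the quality of those distances is exactly what we need to measure. A layer that excels only after reweighting would offer it no benefit.

1. For each participant, we will average repeated presentations and compute one minus the Pearson correlation between regional voxel patterns for every sound pair.
2. We will compute the same distances from each layer's time-averaged activations, using the program's own preprocessing.
3. We will divide the sounds into five folds. Splitting by sound ensures that no recording contributes to both selection and evaluation.
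4. Using four folds, we will calculate the Spearman correlation between each layer's distances and each participant's, and choose the layer with the highest mean. We will score it on pairs within the remaining fold, then rotate through all five.
5. We will estimate the noise ceiling on those test pairs by correlating each participant's distances with the average of everyone else's.
6. We will bootstrap participants to assess uncertainty in the score and the stability of the choice. If several layers are effectively tied, we will use the cheapest to compute.
7. We will repeat the selection on all 150 sounds and enter that layer into the program.

The report will give the layer, the held-out score, its interval and the ceiling. It will describe the choice as the best available layer for ranking pairs by correlation distance among sounds like those scanned.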